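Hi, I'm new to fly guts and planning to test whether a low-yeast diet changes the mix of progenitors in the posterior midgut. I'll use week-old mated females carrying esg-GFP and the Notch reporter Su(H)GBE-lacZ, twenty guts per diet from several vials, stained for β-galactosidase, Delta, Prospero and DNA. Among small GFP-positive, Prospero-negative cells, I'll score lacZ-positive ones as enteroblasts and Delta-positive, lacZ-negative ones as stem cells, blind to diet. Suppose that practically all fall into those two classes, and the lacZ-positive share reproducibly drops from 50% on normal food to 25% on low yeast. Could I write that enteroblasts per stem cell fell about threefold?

The quantity claimed is a ratio between two classes, so the shares must first be converted. On normal food, 50 enteroblasts per 50 stem cells gives 1. On low yeast, 25 per 75 gives one third. The share halves while the ratio falls threefold, provided the two classes account for the counted population, as stipulated.

A stem cell daughter can remain a stem cell, activate Notch and become an enteroblast, or take the enteroendocrine route. Prospero removes cells committed to that last route from both diets. An enteroblast later enlarges and loses esg as it becomes an enterocyte, or it dies. Persistent β-galactosidase could label young enterocytes, but requiring small, GFP-positive cells largely excludes them. Faster exit, slower production and an expanded stem cell pool could each lower the ratio. These are possible explanations for the result, and the proposed sentence depends on none in particular.

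At staining, weak Delta or reporter signal could leave progenitors unclassified, which would invalidate treating every lacZ-negative cell as a stem cell. Here, however, stem cells must be positively identified by Delta, and practically no cells are left over. Simple loss of reporter sensitivity should have produced a substantial double-negative class. Double-positive cells are assigned by the same rule on both diets.

At counting, low yeast may have shrunk the gut or reduced total progenitor numbers, but neither area nor total cell number enters this ratio. Blind scoring, twenty guts from several vials and a reproducible shift make observer bias or one unusual vial unlikely explanations.

Yes, the statement is well supported. Write that enteroblasts per stem cell in the posterior midgut fell about threefold on low yeast, from approximately 1.0 to 0.33, as scored by Su(H)GBE-lacZ and Delta.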